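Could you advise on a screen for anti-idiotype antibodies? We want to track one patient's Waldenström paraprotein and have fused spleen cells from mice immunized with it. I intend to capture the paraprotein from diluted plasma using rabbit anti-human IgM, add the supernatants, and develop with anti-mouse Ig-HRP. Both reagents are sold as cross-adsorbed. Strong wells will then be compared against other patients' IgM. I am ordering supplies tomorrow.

Order protein G-HRP as a second detector, plus an F(ab')2 version of your capture antibody, since intact rabbit IgG would bind protein G everywhere. Anti-human μ sera can retain reactivity to mouse IgM despite adsorption. With anti-mouse Ig alone, any IgM-producing hybridoma could then resemble an excellent paraprotein binder, whereas protein G leaves IgM undetected.

Split each supernatant between the two detectors, including wells without plasma. Advance plasma-dependent double positives to your patient panel, and isotype single positives to rescue weak IgG. Include plasma-only blanks, and use an unrelated mouse IgM to learn whether your lot is affected.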